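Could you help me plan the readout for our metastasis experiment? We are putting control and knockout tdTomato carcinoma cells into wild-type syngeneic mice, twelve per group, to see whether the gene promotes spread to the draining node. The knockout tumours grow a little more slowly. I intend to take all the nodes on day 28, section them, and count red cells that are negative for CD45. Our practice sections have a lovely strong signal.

Change the staining first. In immunocompetent mice, tdTomato accumulates on follicular dendritic cells whether or not the tumour has spread. They lack CD45, so your rule would count them and could hide a real difference.

Add CD21/35 to show their networks and IgD to outline follicles. Reject red signal tracing those networks, then count intact, nucleated, reporter-filled tumour cells blinded. Replace day 28 with a common primary size, or you will confuse growth with spread.

Evidence is limited to one model, so record the rejected area to see its contribution in yours.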